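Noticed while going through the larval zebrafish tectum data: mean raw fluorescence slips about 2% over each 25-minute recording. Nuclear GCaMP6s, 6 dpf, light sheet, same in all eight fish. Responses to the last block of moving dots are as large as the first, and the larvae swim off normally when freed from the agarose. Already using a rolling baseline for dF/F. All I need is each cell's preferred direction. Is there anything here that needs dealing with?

No, nothing here needs fixing. A 2% decline over 25 minutes, consistent across fish, is most likely mild photobleaching, and your rolling baseline already handles it. With responses holding their size and larvae swimming off normally, there is no reason to change the imaging or add a bleaching correction.

Go ahead with the tuning. For each cell, average dF/F across repeats of each direction, using a window that extends a couple of seconds past stimulus offset if your spacing allows, because nuclear GCaMP6s is slow. Treat each mean response as a vector pointing in its stimulus direction, set negative responses to zero, and sum them. The angle gives the preferred direction, and the length divided by the summed responses gives the selectivity.

Assign a preference only to cells that respond reliably and beat a shuffle of the direction labels (1,000 shuffles is plenty), since even an untuned cell will return an angle. Cells that respond equally to opposite directions will cancel out, so class those as axis selective. Before pooling fish, express the angles relative to each larva's body axis.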